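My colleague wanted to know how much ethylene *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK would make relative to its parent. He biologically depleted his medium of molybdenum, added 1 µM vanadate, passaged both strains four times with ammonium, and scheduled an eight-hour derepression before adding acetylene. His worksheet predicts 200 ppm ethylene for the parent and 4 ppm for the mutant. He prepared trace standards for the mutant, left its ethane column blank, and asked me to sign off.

Most people would start as he did, by allowing the mutant only the activity that leftover molybdenum could support. That can be one or two orders of magnitude too low. This strain builds up NifDK and retains vanadium cofactor biosynthesis genes, so its NifDK plausibly runs on FeV-co.

I would change the mutant's prediction to about 200 ppm, matching the parent, and use the same standards for both. Each ethane entry should be about 0.6% of ethylene, a little over 1 ppm. He should inject 500 µL onto Porapak N at 60°C and confirm that half that amount is visible. He also needs cell-free blanks and both ΔnifDK and Mo-replete cultures.

If ethane appears, it will not prove contamination with a Vnf-containing strain. PCR and blots for NifDK, VnfK and VnfG address that. ICP-MS addresses residual Mo, with each cellular pmol supporting roughly 0.2 nmol ethylene/min.

Support for this forecast is narrow, so he should run a pilot. Claiming FeV-co insertion would require a vanadium-free control and analysis of purified NifDK.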